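A hasty reader would call a Cas9 guide inactive if it barely altered plasmid recovered from whole zebrafish embryos. But plasmid stranded in the cytoplasm probably escapes editing and dilutes the edited nuclear copies. Isolating nuclei gives the guide a fairer test.

The same reader would call a drug suspension stable because its average particle size held steady. Yet sparse needles can be growing, probably from dissolving fine crystals, while light scattering describes the small particles that prevail. Each verdict lets an unchanged population speak for a changed one.

**Exercise**

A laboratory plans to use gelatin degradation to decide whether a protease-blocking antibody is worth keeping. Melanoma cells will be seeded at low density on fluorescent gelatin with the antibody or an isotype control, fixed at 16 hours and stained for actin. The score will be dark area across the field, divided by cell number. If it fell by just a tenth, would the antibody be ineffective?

**Solution**

The score covers two territories, and a quiet one can conceal a response in the other. Gelatin under cells may correspond to the stranded plasmid or the fine crystals, and gelatin between cells to the changing minority. If distant holes made up an eighth of the total, removing four fifths of them would lower the score by only a tenth. A useful antibody could be thrown out.

No verdict is possible yet. Distant degradation, probably the work of vesicle-borne protease, can change far more than local degradation, although this antibody's behaviour must be measured. Use the actin outline to separate the territories. Compare underlying spots per degrading cell and distant spots per cell-free area, in at least three experiments at equal density. Finally, track treated and control cells on the same gelatin, since an antibody that merely slowed them could also reduce distant spots by reducing footprints.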